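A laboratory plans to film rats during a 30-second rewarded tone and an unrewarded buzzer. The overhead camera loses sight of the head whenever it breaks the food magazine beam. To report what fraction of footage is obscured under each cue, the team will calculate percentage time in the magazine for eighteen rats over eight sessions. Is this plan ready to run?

One measure is being applied to animals that respond in varied ways. That causes undercounting when the measure stands for a broader total and registers some contributions poorly. A fluorescent dye, for example, under-reads heavily modified phage DNA, probably because the altered bases interfere with it. Magazine time similarly understates learning in rats that discriminate through frequent brief entries or early arrival.

Such rats may well be among these eighteen. However, the quantity wanted is obscured footage, and the head is hidden for as long as the beam is broken. Six half-second visits hide three seconds, just as one three-second visit does. Whatever either rat knows about the tone, both have lost 10% of that trial's film.

The plan can run as written. Sum the beam-break durations within each cue, divide by total cue time, and report the percentages by rat and session.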